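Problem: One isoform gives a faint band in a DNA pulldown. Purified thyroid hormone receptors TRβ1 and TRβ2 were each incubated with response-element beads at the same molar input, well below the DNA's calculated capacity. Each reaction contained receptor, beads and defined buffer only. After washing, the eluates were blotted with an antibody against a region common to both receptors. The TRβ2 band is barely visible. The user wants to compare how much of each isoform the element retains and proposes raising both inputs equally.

Recovery of coactivators in a DNA pulldown can peak and then fall as more transcription factor is loaded. This matters when the factor serves as bait for proteins in nuclear extract. In that setting, a faint coactivator band may call for less factor, and each isoform's input is chosen by following a known coactivator through the whole assay.

These reactions, however, contain only receptor, beads and buffer. Nothing is being recruited from an extract, and the band is the receptor itself. Its binding should rise toward a plateau as the sites fill. Matched inputs are the right comparison, so go ahead and raise them.

1. Run both stocks on a stained gel to confirm concentration and integrity. Match them in moles, since the isoforms differ in mass.
2. Increase both inputs together, for example to two, four and eight times the present amount. Keep DNA, volume, incubation and washes constant.
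3. Include beads carrying a mutated element at each input, because nonspecific sticking also grows with added protein.
4. Blot the eluates together, alongside known amounts of each isoform, and keep the signals within the linear range of detection. The standards correct for differences in transfer.
5. Calculate specific retention as receptor on the intact element minus receptor on the mutated element. Compare the isoforms at equal inputs where both are measurable and neither has saturated the DNA, since saturation can hide a binding difference.
6. Repeat in three independent experiments and report retention under these wash conditions. Washed beads do not give an equilibrium binding constant.

If TRβ2 stays faint, examine the unbound and wash fractions. Protein in the unbound fraction suggests weak binding or an inactive preparation, while protein in later washes suggests a short-lived complex. Try a fresh preparation before attributing the difference to the isoform.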